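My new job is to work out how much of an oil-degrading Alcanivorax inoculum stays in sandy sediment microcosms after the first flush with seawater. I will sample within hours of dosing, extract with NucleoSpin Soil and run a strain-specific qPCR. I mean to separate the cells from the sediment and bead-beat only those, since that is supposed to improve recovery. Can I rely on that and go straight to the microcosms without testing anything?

Yes, separation recovers more intracellular DNA from freshly added bacteria, on average, than lysing washed material whole. Fresh cells and this kit are the conditions where that holds. Yes, too, to leaving out the solids: the soil recipe that returns them recovers less than 1% in one kind of alkaline sediment with little organic matter. But I cannot skip the test, because labs do not all get the same result, and an average promises nothing about my sand and strain.

These are my steps, with the centrifuge at 4 °C throughout.

1. I will combine 200 mg of sediment with 800 µL of 0.12 M Na2HPO4 (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone.
2. I will mix for 5 minutes, rest the tube on ice for 3, and mix for 5 more.
3. I will spin at 500×g for 10 minutes and keep the supernatant.
4. I will repeat the wash and spin twice with 400 µL of buffer.
5. I will pool the supernatants and spin at 10,000×g for 30 minutes.
6. I will bead-beat that pellet alone and complete the kit.

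For the test, I need triplicates of the pellet alone, the pellet with its solids, and sediment lysed whole. That last set gets washed first, or extracellular DNA would inflate it. I will quantify native 16S, with a dilution to reveal inhibition. Since my target is the inoculum, I will also add a known dose to these aliquots and assay it.

Much of the DNA will still be missed, so I must not count extraction losses as cells flushed away. Retention will be copies per gram after flushing divided by copies per gram before, extracted identically. A few percent of free DNA also follows the cells, so I will wash the inoculum.

If either separated version beats whole lysis for my strain, I will use the better one on every microcosm. If neither does, I will lyse washed sediment whole.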